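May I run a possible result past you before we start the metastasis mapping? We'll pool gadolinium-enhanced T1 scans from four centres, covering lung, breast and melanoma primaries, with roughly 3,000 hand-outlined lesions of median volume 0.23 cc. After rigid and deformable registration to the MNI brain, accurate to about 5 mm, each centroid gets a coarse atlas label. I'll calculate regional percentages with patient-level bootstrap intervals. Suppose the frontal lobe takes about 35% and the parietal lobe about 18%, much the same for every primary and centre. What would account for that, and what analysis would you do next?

Consider what happens to a tumour cell on its way there. It leaves the heart, reaches the cerebral arteries within seconds and divides among their branches roughly according to flow. It lodges in a small vessel, often near the grey–white junction, and over the following days either dies or crosses the wall. Months later, you image its descendants close to where it stopped. Nothing in that journey recognises a lobe, so unless survival differs greatly, each lobe collects lesions in proportion to its tissue and blood supply. Roughly a third of the brain is frontal lobe and roughly a fifth is parietal, depending on the atlas, which is very close to your figures.

Could misregistration produce the gap instead? A 0.23 cc lesion is about 7.6 mm across, and a 5 mm error could certainly move its centroid over a boundary. But lobes are several centimetres across, so only a minority of lesions are exposed, and errors run in both directions. Turning equal shares into 35% and 18% would require a net transfer of about 255 lesions, around a third of the parietal total, all forwards. A shift of a point or two is much more plausible. Registration would matter for small nuclei or distance from the grey–white junction, but it shouldn't change this ranking.

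The likeliest explanation is that the percentages are real and mainly reflect lobe size and the accompanying blood flow, with no evidence of a frontal preference. Similarity across primaries fits that well. Next, divide each region's lesion share by its share of volume in the same atlas and mask, keeping your patient-level bootstrap, and repeat with expected shares weighted by a perfusion template. I would expect frontal and parietal ratios near one. Then test for departures by primary, particularly in the cerebellum, where any real enrichment is more likely to appear.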